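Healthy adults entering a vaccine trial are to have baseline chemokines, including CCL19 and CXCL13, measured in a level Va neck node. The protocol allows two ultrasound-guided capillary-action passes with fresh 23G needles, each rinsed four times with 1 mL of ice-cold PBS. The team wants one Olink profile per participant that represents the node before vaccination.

**1. Which of the eight rinses should supply the profile?**

Use the first rinse of the second pass. It gives greater soluble protein signal and closer agreement among participants than the corresponding rinse of the first pass. Subsequent rinses are weaker, so keep the fluids apart. Spin at 400 g for 5 minutes and freeze the supernatant at −80°C.

**2. Could that signal just be blood from puncturing the node again?**

Ordinary carryover cannot supply it all. Blood handled the same way produces less signal, and hundreds of aspirate proteins go undetected in it on a broad panel. Each chemokine still needs its own comparison. Fill an identical needle completely with the participant's finger-prick blood, process it in parallel, and attribute a chemokine to the node only if the aspirate reads higher.

**3. Suppose that rinse is red and the first-pass rinse is clear. Should the team swap?**

No. Whether red and clear aspirates perform alike has not been settled, and swapping on appearance gives up a known advantage. The team should log the color and assay the second-pass tube against that participant's blood.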